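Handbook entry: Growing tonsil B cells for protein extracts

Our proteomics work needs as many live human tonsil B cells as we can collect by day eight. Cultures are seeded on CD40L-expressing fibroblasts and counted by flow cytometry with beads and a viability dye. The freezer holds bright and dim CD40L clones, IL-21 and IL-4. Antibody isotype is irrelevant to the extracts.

1. Use 10 ng/mL IL-21 and omit IL-4. Despite its reputation as a survival factor, even 1 ng/mL IL-4 can reduce viability and yield, especially on bright CD40L feeders.
2. Choose either clone, because CD40L level has little effect on survival without IL-4.
3. If using dim feeders, plate about 4,000 per 1,000 B cells in 96-well plates, because sparse feeders limit growth.
4. Compare live counts with and without IL-4 on both clones before scaling up. This guidance rests on limited experience with blood cells, and tonsil cells may differ.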